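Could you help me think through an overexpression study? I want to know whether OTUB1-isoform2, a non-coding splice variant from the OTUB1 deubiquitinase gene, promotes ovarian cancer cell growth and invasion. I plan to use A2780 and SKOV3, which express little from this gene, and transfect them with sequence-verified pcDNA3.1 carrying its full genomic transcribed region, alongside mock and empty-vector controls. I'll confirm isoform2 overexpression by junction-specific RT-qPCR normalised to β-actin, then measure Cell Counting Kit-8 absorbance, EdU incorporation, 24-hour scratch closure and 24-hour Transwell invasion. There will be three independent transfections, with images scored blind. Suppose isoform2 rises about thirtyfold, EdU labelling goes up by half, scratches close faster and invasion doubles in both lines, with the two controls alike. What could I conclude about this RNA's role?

You could conclude that the construct promotes proliferation and invasive behaviour, but you could not yet credit the non-coding RNA.

The insert is genomic, so it carries introns and splice sites that the cells can use in more than one way. Because isoform2 shares its locus with the coding transcript, the plasmid may well also produce OTUB1 mRNA and protein. That deubiquitinase could plausibly drive these same effects, and with little endogenous expression, even modest production would be a large increase. Your junction-specific assay confirms that isoform2 rose but cannot see the coding isoform. Mock and empty-vector controls lack both products, so they cannot separate them either.

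Measure the coding transcript by its own junction and blot for OTUB1 in the transfected cells. Then repeat with spliced isoform2 cDNA, disabling any residual OTUB1 reading frame, alongside coding cDNA for comparison. If isoform2 alone reproduces the effects while OTUB1 protein stays unchanged, you have good evidence for a role of the RNA itself. If the effects disappear, extra protein is the likelier explanation.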